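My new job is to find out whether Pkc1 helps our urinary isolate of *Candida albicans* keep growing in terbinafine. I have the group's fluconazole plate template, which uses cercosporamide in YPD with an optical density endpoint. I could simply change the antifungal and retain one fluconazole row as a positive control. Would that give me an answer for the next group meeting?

What would that row really tell me? It would show only that cercosporamide works with fluconazole. In one clinical isolate in YPD, it works with fenpropimorph too, and still fails to sensitize cells to terbinafine. Staurosporine sensitizes that isolate to all three, and knocking out *PKC1* makes laboratory strains hypersensitive to terbinafine. I can't assume our isolate behaves identically, but I could end up with a perfect control beside a false negative.

So I need to change the inhibitor along with the antifungal. I'll put 37.5 ng/mL staurosporine and 2 µg/mL terbinafine in YPD, hold the plate at 30°C for 48 hours, and read it at 600 nm. I also need vehicle wells and each compound by itself, or I won't know whether staurosporine is simply toxic.

Given how many kinases it inhibits, I'll present any enhancement as evidence favoring Pkc1 and propose deletion and add-back in our isolate to make it firm. Today I'll redraw the template around staurosporine.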